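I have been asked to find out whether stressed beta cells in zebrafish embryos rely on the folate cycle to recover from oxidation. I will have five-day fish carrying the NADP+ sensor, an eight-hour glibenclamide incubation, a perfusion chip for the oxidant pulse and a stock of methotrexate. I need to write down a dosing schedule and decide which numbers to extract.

Eight hours is long enough for an inhibitor to alter the adaptation I want to probe. Methotrexate present from the start leaves no drop in the NADPH/NADP+ recovery plateau, likely because it also stops NAD kinase from making extra NADP+. Given for just the last hour, it lowers that plateau, although half-time shows no detectable change. Either mixing both drugs at the outset or scoring only speed would therefore mislead me. I will keep all eight hours of stress, add methotrexate or vehicle at hour seven, and report where recovery settles alongside its half-time.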